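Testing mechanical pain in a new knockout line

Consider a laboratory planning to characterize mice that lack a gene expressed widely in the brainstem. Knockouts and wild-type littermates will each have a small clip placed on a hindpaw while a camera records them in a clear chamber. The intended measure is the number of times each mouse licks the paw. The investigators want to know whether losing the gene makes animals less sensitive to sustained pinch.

Licking is only one response to a clip, and it can decline while others grow. The known example involves Tacr1 neurons of the superior lateral parabrachial nucleus. Silencing them nearly eliminates licking and shaking. Activating them also reduces licking bouts, but shaking time almost doubles and licking persists for minutes after release. It remains uncertain whether this signals greater pain or a switch of defensive tactics. The reversal is established for that population, so in a knockout it is something to check for.

The essential precautions are to time shaking and to continue observing after the pinch.

1. Match the genotypes for previous exposure to the clip, and confirm that the knockouts move normally.
2. Film each mouse undisturbed to detect spontaneous licking or shaking.
3. Attach the clip for 60 seconds. Never exceed 70.
4. Take it off and film for a fixed interval longer than wild-type mice need to recover. Five minutes is a reasonable first choice.
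5. Have an observer unaware of genotype record shaking seconds, licking seconds, licking bouts, escape attempts and freezing.
6. Compare genotypes separately for the baseline, the pinch and the recovery interval. Where bouts decrease but licking time does not, present both.

If knockouts lick less under the clip but shake more, or lick more afterward, do not describe them as insensitive. That pattern shows that the count is misleading without revealing the cause. Follow it with a second stimulus, such as 10% mustard oil on the hindpaw, and an open field test of arousal. A negative result with 2% formalin would not rule out an effect, since formalin licking is unchanged even by activation of the Tacr1 neurons.

When knockouts move well and plainly disregard the clip, the low count can be trusted. Report reduced pain sensitivity only when movement is intact and there is no increase in shaking, escape, freezing or licking after release.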